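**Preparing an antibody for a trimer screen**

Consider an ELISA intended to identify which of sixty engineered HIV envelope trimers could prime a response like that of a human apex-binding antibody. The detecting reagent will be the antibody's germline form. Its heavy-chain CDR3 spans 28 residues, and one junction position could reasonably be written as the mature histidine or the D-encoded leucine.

Leave that position as a wildcard and search deep repertoires from several unexposed people for 28-residue loops matching from the D motif onward. Count each clonotype once per person and identify the residue that leads across donors. It need not be histidine or leucine: in 30-residue PG9-like loops, both corresponding choices lose to a third.

The resulting reagent is adequate for screening, although superior immunogens have not been demonstrated. Even strong binders may miss real precursors, whose junctions vary widely. Screen with the commonest residue, then verify hits on an assortment of natural precursors.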